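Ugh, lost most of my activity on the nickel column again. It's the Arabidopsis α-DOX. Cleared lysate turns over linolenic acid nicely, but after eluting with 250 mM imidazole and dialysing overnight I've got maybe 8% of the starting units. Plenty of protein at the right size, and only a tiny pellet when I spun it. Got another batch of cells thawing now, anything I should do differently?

You're most likely losing heme on the column or during dialysis, since the protein is still there and soluble. For today's cells, I'd do the following:

- Add about 5 to 10 µM fresh hemin to the lysate. Keep everything cold, with 10% glycerol, and carry any lysis detergent through every buffer.
- Elute as usual, then immediately desalt instead of dialysing. This limits exposure to imidazole, which can bind the heme iron.
- Use Tris-HCl at pH 7 to 8 for desalting and all assays. HEPES, MOPS and PIPES can inhibit this enzyme, and phosphate might too. If you used one, compare the old prep in that buffer and Tris at matched pH.
- Test an aliquot with one to two equivalents of hemin for 30 to 60 minutes on ice. If activity rises, treat the pool and desalt again. Include a blank with hemin alone, since it can oxidise linolenic acid.

While the cells thaw, try that hemin treatment on the old prep, which may be rescuable. A weak Soret band near 410 nm beforehand and better activity afterwards would settle it. If hemin does nothing, try 0.1% Triton X-100, since this enzyme associates with membranes, then a few micromolar fatty acid hydroperoxide, since purification can remove the peroxide that primes it.

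Count total units in the lysate, flow-through, fresh eluate and desalted pool to locate any loss. If the column itself remains the problem, switch to ion exchange, or use cleared lysate if you only need the product.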